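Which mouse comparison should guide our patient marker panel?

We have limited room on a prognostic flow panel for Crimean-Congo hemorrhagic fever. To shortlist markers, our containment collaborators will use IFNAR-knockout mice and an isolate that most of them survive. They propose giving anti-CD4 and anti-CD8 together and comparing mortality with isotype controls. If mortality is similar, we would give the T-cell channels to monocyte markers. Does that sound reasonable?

That rule could discard two useful candidates. There is at least one isolate for which most IFNAR knockouts die after losing either CD4 or CD8 cells, yet do better after losing both. Mortality with double depletion is not significantly above that of controls, which does not mean it is equal, but would be enough to trigger your rule.

The main fix is to add an anti-CD4 group and an anti-CD8 group from the outset. The picture is mixed across labs, and these groups let your collaborators check their own model. All four groups should match in sex, cohort and total antibody dose. A workable schedule is 200 µg of depleting antibody intraperitoneally on days −2, +3, +10 and +17 relative to infection. Have them confirm selective depletion in day 8 liver from mice set aside for that purpose.

Next, ask for daily weights and liver and spleen virus at about three weeks, as well as survival. Mice lacking both subsets lose more weight for longer, and survivors have more viral RNA late on. Sampling only on day 8 would miss that difference. Bear in mind that the late samples come from a selected set of animals and that RNA need not mean infectious virus.

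When the data arrive, see whether either single depletion is more lethal than the combination. If so, have it replicated and evaluate each subset against isotype. If the combination is at least as lethal, the single groups tell you whether one subset does most of the work or the two substitute for each other. An effect on weight or clearance alone still points to a role in recovery. Dismissing T cells requires confidence intervals that exclude worthwhile effects on all three outcomes.

Prognostic value must ultimately be tested in patients, so keep separate CD4 and CD8 channels on your pilot panel.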